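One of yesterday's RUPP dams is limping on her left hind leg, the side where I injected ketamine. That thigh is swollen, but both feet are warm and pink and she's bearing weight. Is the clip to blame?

Probably not. A swollen thigh on the injected side, with two warm, pink feet, points to muscle irritation or a small haematoma from the ketamine, which is acidic and often damages muscle. Clip ischaemia usually affects both legs and gives cold, pale feet with weakness or dragging.

Check her toe-pinch response and whether she rights the paw when you turn it over. Normal responses support a sore muscle, whereas knuckling or numbness in a warm foot suggests the injection caught the sciatic nerve.

Let your vet know today, continue her prescribed analgesia, and give her soft bedding with food and water within easy reach. Ask before adding an NSAID, since it can affect renal function and your pressure results. Check gait, swelling and weight twice daily, and avoid injecting that leg again. She should improve over two or three days, and can usually stay in the study with the event recorded.

Get her seen urgently if the swelling spreads or becomes hot, the skin darkens, she chews her toes or stops bearing weight, or either foot turns cold.

For the next surgeries, use isoflurane if you can, or give the ketamine mixture intraperitoneally with care to avoid the uterus. If it must go into muscle, use the quadriceps and keep to about 0.1 to 0.2 mL per site.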